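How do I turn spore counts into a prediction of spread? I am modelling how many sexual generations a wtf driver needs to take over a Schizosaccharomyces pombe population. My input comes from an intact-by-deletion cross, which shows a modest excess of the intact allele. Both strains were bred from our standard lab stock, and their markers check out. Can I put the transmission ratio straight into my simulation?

Sequence the driver's closest paralogs in both actual parents first, especially antidote-only ones. Routine crossing can copy driver sequence into a paralog, creating a suppressor even within one lab lineage. Your simulation would then underestimate killing and predict spread too slowly. Amplify from unique flanks, read the whole genes, and look for driver-derived tracts, particularly in the last exon. Nobody knows how common this is, so test any suspect by deleting it in both parents and recrossing. Give your model the killed fraction k = 2 − 1/T, where T is suppressor-free transmission.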